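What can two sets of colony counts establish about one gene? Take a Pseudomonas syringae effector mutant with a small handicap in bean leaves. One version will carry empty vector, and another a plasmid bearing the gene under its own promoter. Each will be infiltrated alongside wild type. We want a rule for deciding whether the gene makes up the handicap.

Each strain's output equals its input times its net multiplication. Hence CI = (mutant out/wild type out)/(mutant in/wild type in) measures relative multiplication up to harvest.

Define R = CI(complemented)/CI(empty vector). Rescue raises R above 1, whereas a defect fading equally in both does not.

R depends on harvest date, because plasmid rescue in this system trails the defect. On day 4, working and broken constructs both give R near 1. By day 14, a working one recovers much or all of the deficit. Therefore harvest on day 14 and require R significantly above 1.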